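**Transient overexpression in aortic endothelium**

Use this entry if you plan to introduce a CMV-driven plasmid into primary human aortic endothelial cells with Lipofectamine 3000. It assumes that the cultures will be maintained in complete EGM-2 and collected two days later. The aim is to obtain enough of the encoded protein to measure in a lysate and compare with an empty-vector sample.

The usual routine is to lipofect, change to plain medium, and add more DNA next time if the band is faint. In these cells that routine gives hardly any overexpression, and doubling the DNA is unreliable in cultures plated the previous day. Leaving the kinase inhibitor MRT67307 on after transfection gives roughly four to five times more protein.

1. **Add 5 µM MRT67307 right before the complexes.** Dose empty-vector wells on the same schedule, since the drug can have effects of its own.
2. **Transfect with 2.5 µg DNA per million cells.** This is a starting amount and not an upper limit.
3. **Rinse after 4 hours.** Leaving complexes on overnight appears to kill these cells, even with the inhibitor present.
4. **Refeed with complete medium containing 5 µM MRT67307.** The result depends on this step, because neither pretreatment alone nor dosing confined to the transfection improves yield.
5. **Remove the drug at roughly 24 hours.** Further exposure brings no extra protein.
6. **Collect at 48 hours.** Expression outlasts the washout, so use ordinary medium for the second day.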